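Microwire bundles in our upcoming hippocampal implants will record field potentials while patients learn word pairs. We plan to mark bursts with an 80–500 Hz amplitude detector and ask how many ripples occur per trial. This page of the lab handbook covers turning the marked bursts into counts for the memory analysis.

1. Sample about 50 bursts per patient. Around a fifth of macroelectrode detections in slow-wave sleep peak under 80 Hz; waking microwire data need their own check.

2. After handling mains noise, locate each unfiltered spectral peak within 60–500 Hz, because filtered traces conceal lower peaks.

3. Confirm low peaks through regular raw cycles exceeding 12.5 ms, persistence after baseline correction, and absence of a distinct faster peak, since ripples might coexist.

4. If almost none are low, keep your labels. Otherwise, measure all bursts and start by counting confirmed ones as gamma.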